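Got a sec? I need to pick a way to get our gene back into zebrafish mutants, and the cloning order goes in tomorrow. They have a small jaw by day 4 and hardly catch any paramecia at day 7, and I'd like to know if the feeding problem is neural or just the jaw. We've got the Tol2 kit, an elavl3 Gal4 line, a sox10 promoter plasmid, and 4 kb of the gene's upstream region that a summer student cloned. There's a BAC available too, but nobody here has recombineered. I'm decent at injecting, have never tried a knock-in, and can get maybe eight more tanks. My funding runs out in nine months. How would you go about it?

I'd order sox10:cDNA and UAS:cDNA in Tol2, with a 2A fluorophore and heart marker. Restored jaws and feeding with sox10 would implicate the jaw, though sox10 also covers glia and other crest derivatives. Better feeding despite small jaws with elavl3 Gal4 would indicate a neural contribution.

Inject about 25 pg each of plasmid and transposase mRNA into one-cell embryos from heterozygotes, and cross Gal4 into the mutant background now. Allow three tanks per construct and two for Gal4. At three to four months, cross carrier founders to heterozygotes (with Gal4 for UAS) and test F1 larvae from two or more founders against nontransgenic mutant siblings.

Skip the BAC, knock-in and untested 4 kb, which won't separate the tissues. Meanwhile, film hunting. Normal eye convergence and pursuit with failed captures suggests the jaw.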